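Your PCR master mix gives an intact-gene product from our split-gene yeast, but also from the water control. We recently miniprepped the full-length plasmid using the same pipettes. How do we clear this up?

The likeliest cause is full-length plasmid carried over from the miniprep, either on the pipettes or in a reagent they touched. With a positive water control, this run cannot tell you whether your yeast contains the intact gene.

Discard the opened water, working primers and master mix aliquot. Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Clean the pipette shafts according to the maker's instructions. Ethanol and routine autoclaving do not reliably remove DNA.

Set up again with fresh reagents, filter tips and pipettes that have never handled the plasmid or its PCR products, away from the miniprep and gel areas. Run three water controls first, for 25 to 30 cycles. If they are still positive, replace the primer stocks, then try an unopened tube of master mix. Once they are clean, test newly extracted yeast DNA, since the old prep may also be contaminated, and add any positive control last.

If the band then appears only in the yeast, consider a remaining chromosomal copy or recombination between the constructs. Overlapping fragments can also join during PCR. A primer in the chromosomal flank will identify a genomic copy, while a Western blot will show whether full-length protein is actually made.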